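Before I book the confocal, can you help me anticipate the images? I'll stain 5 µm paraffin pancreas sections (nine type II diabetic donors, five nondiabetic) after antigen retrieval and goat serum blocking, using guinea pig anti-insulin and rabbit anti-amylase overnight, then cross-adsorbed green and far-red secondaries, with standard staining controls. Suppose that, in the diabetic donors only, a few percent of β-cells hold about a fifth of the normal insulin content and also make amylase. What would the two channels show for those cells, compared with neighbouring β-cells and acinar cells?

With insulin in green and amylase in far-red, those cells should show dim green and clear far-red signal within the same cytoplasm. Neighbouring β-cells will be bright green and amylase-negative, while acinar cells will be intensely far-red, especially apically, with green at background. Expect zero to a few double-positive cells per islet profile.

Their green signal should be very roughly a fifth of normal, since staining is not strictly linear with content. Their amylase may well be weaker than in acinar cells, which are packed with it.

Could ordinary acinar cells with faint nonspecific green mimic them? That would require cross-reaction, bleed-through or autofluorescence. Cross-adsorbed secondaries and well-separated dyes make the first two unlikely, and your controls will reveal background. Such signal would also appear widely across acini in both donor groups, unlike a small islet population confined to diabetic donors.

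Set the green gain so that normal β-cells sit just below saturation, keep it fixed across donors, and view the channels separately, because far-red may dominate the merge.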